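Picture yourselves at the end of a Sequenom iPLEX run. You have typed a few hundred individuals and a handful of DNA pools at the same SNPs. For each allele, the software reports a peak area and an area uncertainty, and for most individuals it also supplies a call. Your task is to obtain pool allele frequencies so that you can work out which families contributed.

Take the uncertainty away from each area before you do anything else, in individuals and pools alike. Why? An allele that isn't there often still receives some area, so raw proportions smear homozygotes toward heterozygotes. Subtraction removes much of a small false peak, whereas two substantial peaks keep nearly the same balance.

Call the corrected A and B areas x and y. If they total less than about 3, record the assay as missing. Otherwise, replace negatives with zero and compute p = atan2(y, x)/(π/2) in radians.

Now look at where your homozygotes actually land. BB may average only 0.75, and no adjustment for heterozygote imbalance alone will put that right. So, SNP by SNP, assign frequencies of 0, 0.5 and 1 to the three genotype means, and read each pool off the straight segments between them, clamping at either end.

The evidence for subtraction is narrow, so plot your clusters both ways. Check pools against individually typed members too, because a rare allele's real peak could vanish.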